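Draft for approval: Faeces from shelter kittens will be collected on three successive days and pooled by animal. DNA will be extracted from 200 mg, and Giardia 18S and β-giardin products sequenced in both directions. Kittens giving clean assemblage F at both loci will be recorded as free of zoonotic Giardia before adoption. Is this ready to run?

Comments: Intermittent shedding is the obvious concern, and three collection days allow for it.

My concern is that one test vouches for another that works the same way, so an omission can simply be repeated. Two stained markers of DNA breaks, for example, belong to one signalling pathway and can vanish together while breaks remain.

Here both PCRs often miss assemblage B, probably because they favour other templates in a mixture. Clean, concordant F therefore does not exclude zoonotic co-infection, and carriers could be cleared. Please revise as follows.

1. Add glutamate dehydrogenase for every positive kitten, even when the other loci agree.
2. Check that the panel reveals A and B in known mixtures with F.
3. Accept a reliable A or B at any locus, repeating surprises.
4. Record "none detected" only when assays able to reveal both have worked. Record F at 18S and β-giardin alone as "undetermined".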